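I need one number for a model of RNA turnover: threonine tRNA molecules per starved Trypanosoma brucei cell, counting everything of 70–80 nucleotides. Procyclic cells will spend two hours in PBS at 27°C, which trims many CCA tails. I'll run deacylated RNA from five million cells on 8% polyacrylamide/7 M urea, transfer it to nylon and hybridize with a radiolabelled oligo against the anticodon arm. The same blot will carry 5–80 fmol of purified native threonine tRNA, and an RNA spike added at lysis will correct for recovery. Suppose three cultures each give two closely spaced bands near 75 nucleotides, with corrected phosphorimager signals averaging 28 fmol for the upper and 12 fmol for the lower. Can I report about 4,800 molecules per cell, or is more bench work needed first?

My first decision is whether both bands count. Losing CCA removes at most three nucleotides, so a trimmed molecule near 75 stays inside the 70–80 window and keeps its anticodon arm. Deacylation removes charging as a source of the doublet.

Do I need to know which band is which? I would if the model needed the trimmed fraction, and position alone wouldn't establish that, since folding can affect mobility even in urea. But you want the total, and swapping the labels on 28 and 12 fmol leaves 40 fmol either way.

What does matter is that both forms give a fair signal. The probe binds far from the tail, and three nucleotides should make little difference to transfer. Modified bases can impede an oligo, but the standard is native and should share that handicap. Both signals fall within the 5 to 80 fmol standards, and the spike covers extraction losses. Any tRNA halves run much lower and fall outside your definition.

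The total of 40 fmol is about 24 billion molecules, and dividing by five million cells gives about 4,800. Threonine has several isoacceptors, so I'd compare the oligo with their sequences and state which ones the count covers.

I'd report about 4,800 molecules per starved cell, as the sum of both bands with the spread across the three cultures, and do no more bench work.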